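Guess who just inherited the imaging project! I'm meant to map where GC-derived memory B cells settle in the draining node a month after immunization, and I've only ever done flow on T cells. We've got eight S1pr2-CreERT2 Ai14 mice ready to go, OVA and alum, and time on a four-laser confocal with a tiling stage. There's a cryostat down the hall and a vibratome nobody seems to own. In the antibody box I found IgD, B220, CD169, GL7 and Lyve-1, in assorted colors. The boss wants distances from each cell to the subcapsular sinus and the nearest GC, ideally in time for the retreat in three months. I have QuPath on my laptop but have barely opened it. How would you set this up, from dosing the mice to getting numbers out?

I'd use fixed cryosections and tiled confocal images, taking two mice through first and keeping six for the dataset. Start the pilot now and the rest two or three weeks later, which leaves about a month for analysis. The vibratome gives better 3D distances, but thick sections and clearing are a lot to learn before the retreat.

Subject to your animal protocol, inject 10 to 20 micrograms of OVA in alum into the hock or footpad, and give 2 mg tamoxifen in corn oil i.p. on days 6, 8 and 10. Collect popliteal nodes at day 30, with the opposite nodes as background controls. Fix in 4% PFA for about four hours at 4°C, sink in 30% sucrose overnight, and embed in OCT. Don't freeze them unfixed, because tdTomato leaks out. Cut 20 micron sections, and practice on spare nodes while you wait.

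Alongside tdTomato, use IgD for follicles, GL7 for GCs, and Lyve-1 for the sinus, in violet, green and far-red channels. Avoid PE, which overlaps tdTomato. CD169 is a good alternative for outlining the sinus floor, though both also stain the medulla, so trace only beneath the capsule. Stain overnight at 4°C with serum and 0.1 to 0.3% Triton. Tile four to six well-spaced sections per node at 20x, with 10% overlap and 2 micron z-steps.

Your main trap is that red doesn't always mean memory. This driver also labels Tfh cells and GC-derived plasma cells. Stain neighboring sections for B220, CD3 and CD138, and if contamination is substantial, replace IgD with B220 on alternate sections. GCs may also be small by day 30, so check that in the pilot.

The driver can also label activated B cells that become memory without entering a GC, perhaps half of red memory cells, even with later tamoxifen. This may not hold in your system, so run one pilot node by flow and look for red IgD-positive, CD80-low memory cells. If they're common, map IgD-positive and IgD-negative cells separately. The negative group is enriched for GC origin but misses some GC-derived cells. Fuller separation needs a division-history reporter and new breeding, so for the retreat, call them S1pr2 fate-mapped memory cells and tell your boss why.

In QuPath, use single optical planes, draw the sinus and GCs, detect cells on tdTomato, review them by eye, and run Distance to annotations 2D. Compare against random follicular positions and summarize per mouse. Report the distances as in-plane, since the nearest GC may lie outside the section.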